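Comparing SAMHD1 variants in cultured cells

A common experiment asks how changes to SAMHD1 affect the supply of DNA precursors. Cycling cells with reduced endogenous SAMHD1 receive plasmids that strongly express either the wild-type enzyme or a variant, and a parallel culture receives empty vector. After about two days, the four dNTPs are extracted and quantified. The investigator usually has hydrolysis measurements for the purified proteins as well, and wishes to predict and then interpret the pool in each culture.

Inactivity in a purified preparation does not guarantee inactivity in an overexpressing cell. Variants with defective allosteric activation or oligomerization retain their catalytic residues and can still deplete dNTPs. Equating them with empty vector therefore risks overestimating the pool that remains. High enzyme concentration, abundant GTP and assembly with endogenous subunits are possible, unproven reasons.

Begin by classifying each mutation as catalytic or regulatory. A catalytic mutant such as D207N is expected to resemble empty vector. The allosteric mutant D137A is expected between empty vector and wild type, while variants at the T592 phosphorylation site should resemble wild type. It follows that the null control must be a catalytic mutant, expressed at the same level as the other proteins. D137A cannot be trusted in that role.

Next, express the result for each nucleotide as retained depletion:

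R = (empty vector − mutant) / (empty vector − wild type)

A mutant that leaves the pool untouched scores zero, and one that matches wild type scores one. Obtain uncertainty across independent transfections, and test the mutant against both ends of the scale. Because a pool also reflects synthesis and consumption, R does not measure relative catalytic rate.

Where R exceeds zero, look for the cause. Titration toward endogenous expression tests the role of abundance, and repetition in knockout cells tests the role of resident protein. Verify that the catalytic control scores near zero and that two methods, such as LC-MS/MS and single-nucleotide incorporation, agree on the order. Finally, assay downstream functions separately, since loss of LINE-1 restriction, for example, does not establish loss of hydrolysis.

Support for this pattern is limited, and laboratories differ in their findings. Establish both the order and the size of the effects in a pilot. Neither should be assumed at endogenous expression, in nondividing cells or for other enzymes.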